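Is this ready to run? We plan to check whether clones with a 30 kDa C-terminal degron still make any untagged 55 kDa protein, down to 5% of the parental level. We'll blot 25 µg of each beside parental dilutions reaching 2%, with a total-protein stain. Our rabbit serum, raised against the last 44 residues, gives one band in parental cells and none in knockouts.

Cross-reaction is the usual worry with a serum, but your clean knockout answers that.

What catches my eye is that the detector binds where the target is being altered, which can make the altered form invisible. A tail serum can miss a C-terminal fusion entirely, even after denaturation, possibly because it needs the free end. An empty lane then masquerades as depletion.

That misleads you only if your conclusion depends on seeing the fusion. Yours concerns untagged protein, whose tail is the same as in parental cells. Whether or not anything appears at 85 kDa, the reading at 55 kDa stands.

Run it as planned. Provided that your dilutions are visible below 5%, a properly loaded clone with no 55 kDa band meets your criterion.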